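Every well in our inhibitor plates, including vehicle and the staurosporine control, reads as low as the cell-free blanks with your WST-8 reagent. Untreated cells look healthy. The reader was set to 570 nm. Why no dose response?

The wavelength is almost certainly the problem. WST-8 formazan is read at 450 nm and barely absorbs at 570 nm, which is the MTT setting. Reread at 450 nm, with an optional 650 nm reference.

- If the vehicle wells are orange, the chemistry worked. Today's plates should be readable, but older ones may be overdeveloped and need repeating.
- If they have not changed colour, check that reagent went in at 10 µL per 100 µL, and incubate for 1 to 4 hours at 37 °C. If they stay pale, test fresh reagent on a dense well of untreated cells.

Aim for a vehicle absorbance near 1, with staurosporine close to the blank, and pop any bubbles before reading.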